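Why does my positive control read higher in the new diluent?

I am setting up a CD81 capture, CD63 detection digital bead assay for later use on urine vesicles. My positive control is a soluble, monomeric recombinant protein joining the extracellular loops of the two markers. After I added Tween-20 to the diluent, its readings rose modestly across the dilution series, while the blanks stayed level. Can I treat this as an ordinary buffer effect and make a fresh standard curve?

Yes. A rise with Tween-20 needs a different interpretation when the tube contains vesicles, because detergent probably divides their membranes into several countable pieces carrying both markers. Your control is a single soluble molecule, so there is no membrane to divide. Reduced sticking to plastic or a change in antibody binding is the natural explanation.

Prepare a fresh dilution series and blanks in the new diluent, run them in replicate, and fit average enzymes per bead against concentration with your usual model. Then check independently prepared low, middle and high controls, calculating recovery as 100 × measured/nominal concentration. If recovery and precision meet your normal limits, adopt the curve and record its quantifiable range. Keep the diluent the same for everything read against it, since the old curve would overestimate controls made in the new buffer.

You have no reason to sonicate this protein. When you move on to urine vesicles, assess their response to the diluent separately, because a soluble standard can only tell you how detergent affects the assay chemistry.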